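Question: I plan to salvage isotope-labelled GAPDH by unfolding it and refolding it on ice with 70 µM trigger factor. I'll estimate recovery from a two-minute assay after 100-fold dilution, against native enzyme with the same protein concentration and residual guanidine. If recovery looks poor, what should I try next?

Best answer: Most people would blame guanidine inhibiting the assay, but your reference contains just as much.

I'd look at the fact that a hindered sample is being held to an unhindered one's schedule. Whatever is merely running behind then gets written off. In some mutant mice, an implantation signal fails on the usual day yet works a day later, once the uterus has caught up. In your cuvette, the hindrance is trigger factor rebinding subunits, and a low early rate could persuade you to discard good, expensive protein.

So before changing the refolding conditions, watch for longer. Chaperone-bound GAPDH can be nearly folded while its assembly lags by ten minutes or more, and adding chaperone only worsens the undercount. Try 30–60 minutes with ample substrate, extending the run if the trace is still bending upward. Take recovery from the steepest sustained straight section, divided by the native enzyme's steepest slope, with the blank subtracted from both.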